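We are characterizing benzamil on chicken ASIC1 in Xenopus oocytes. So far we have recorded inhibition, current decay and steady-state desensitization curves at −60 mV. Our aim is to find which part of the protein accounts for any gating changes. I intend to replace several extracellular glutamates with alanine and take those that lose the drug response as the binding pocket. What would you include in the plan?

A charged blocker sitting within the membrane field responds to voltage, so gating changes caused from that position can fade along with block. Benzamil is largely cationic at your conditioning pH, so test voltage before making mutants.

Collect concurrent control and drug curves at −60 mV and a positive potential, keeping calcium constant. Apply benzamil only during conditioning, and confirm that longer conditioning changes nothing. Sample every 0.05–0.1 pH units near the control midpoint, retaining acidic points. Fit 1/[1 + 10^(n(pH50 − pH))] with n free, then compare control-minus-drug midpoints.

Compare block and decay across voltage separately. On ASIC3, amiloride's midpoint shift nearly disappears with depolarization while its slowing of decay remains. A shift that fades with block would suggest a pore contribution that your scan would miss, although you must establish this afresh for your channel and drug.

Then examine each mutant without benzamil. If its baseline curve has moved substantially, a lost response may reflect altered desensitization with binding intact. Include a pore mutant with normal gating if possible.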